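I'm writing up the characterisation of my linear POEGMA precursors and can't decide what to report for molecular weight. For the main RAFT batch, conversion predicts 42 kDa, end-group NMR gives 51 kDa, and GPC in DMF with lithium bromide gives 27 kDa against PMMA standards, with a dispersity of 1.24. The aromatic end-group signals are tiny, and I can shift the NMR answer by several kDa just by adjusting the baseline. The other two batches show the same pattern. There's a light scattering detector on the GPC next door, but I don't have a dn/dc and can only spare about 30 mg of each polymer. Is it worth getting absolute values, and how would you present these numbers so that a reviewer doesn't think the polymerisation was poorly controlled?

Your numbers are consistent with a well controlled polymerisation, and I would report all three. POEGMA carries much of its mass in side chains, so it is more compact than PMMA of equal mass and commonly reads low by GPC. The gap between 42 and 51 kDa is also unremarkable with such small signals, and any end-group loss pushes the NMR value upwards.

Absolute values are worth having if your conclusions depend on chain length, but are optional for precursors. With the detector next door, I would spend an afternoon on it. The software can estimate dn/dc from the refractive index peak, assuming complete mass recovery and a calibrated detector and injection volume. Dry the polymer thoroughly, weigh 5 to 10 mg accurately, make it up to about 5 mg/mL in eluent from that instrument, and run duplicate 100 µL injections. One dn/dc will serve all three batches if their compositions match.

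POEGMA has a low dn/dc in DMF, so expect weak scattering and trust Mw more than Mn. If the signal is too noisy, THF or an aqueous eluent gives better contrast. Keep the conventional dispersity, since light scattering tends to understate it.

For each batch, tabulate conversion, theoretical Mn, NMR Mn, apparent GPC Mn and dispersity. Round the NMR result to about 50 kDa, with an uncertainty taken from several reasonable baselines, and state which value you used in later calculations. I would use the theoretical one unless you get good light scattering data. The text could read: "GPC values are relative to PMMA standards and are expected to underestimate the molar mass of these comb polymers. NMR values are approximate owing to the weak end-group signals."

Include the GPC traces, since single, reasonably symmetrical peaks with a dispersity of 1.24 will satisfy most reviewers. If one wants more, a clean shift on chain extension or a linear rise in Mn with conversion demonstrates control better than an absolute mass does.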